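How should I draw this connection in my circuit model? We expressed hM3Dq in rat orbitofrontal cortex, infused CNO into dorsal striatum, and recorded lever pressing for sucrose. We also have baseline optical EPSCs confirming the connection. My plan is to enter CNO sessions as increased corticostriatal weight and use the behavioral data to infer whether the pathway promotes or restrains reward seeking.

You need to measure that weight change before fitting anything. Terminal hM3Dq can decrease evoked transmission, and if it does so here, your inference will be reversed. Less pressing, for example, would look like a pathway that restrains seeking when you had actually weakened one that promotes it.

For scale, rat ventromedial prefrontal input to basolateral amygdala may lose about a third of its EPSC in slices. Don't borrow that value. It has slender support, and the picture across labs is mixed. Get your own this way:

1. Prepare rats with orbitofrontal channelrhodopsin plus hM3Dq, and others with channelrhodopsin alone. Give expression about six weeks.
2. Patch striatal neurons in slices free of orbitofrontal somata, at −70 mV with picrotoxin. Every 30 seconds, flash twice at a 50 ms interval, aiming for submaximal responses around 100 pA. A c-Fos map won't tell you about release.
3. Once the baseline has held for five minutes, apply 10 μM CNO. Average the final five minutes, calculate 100 × (CNO − baseline)/baseline, and test for change in either direction with a two-sided test.
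4. Track EPSC2/EPSC1. If it goes up as EPSC1 goes down, suspect lower release. Both should stay flat in rats without the receptor.
5. Check whether that ratio already differs between groups without drug, since expression might affect the starting weight.
6. Treat CNO sessions as activation only if transmission rises. Otherwise, test your hypothesis with optogenetic terminal stimulation or by exciting retrogradely targeted cell bodies. Validate whichever you choose, and allow for collateral recruitment.
7. Make sure the behavioral data include all four combinations of receptor or control virus with CNO or vehicle. Include locomotion, since a motor effect could change pressing.

Even then, state in the model that carrying the slice effect over to behaving rats is an assumption.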